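Can an animal lose a skill without losing any speed? A mouse too unsteady to walk along a beam may crawl across just as quickly. An observer who records only seconds finds nothing wrong, because a measure of the end result cannot distinguish the ways of reaching it.

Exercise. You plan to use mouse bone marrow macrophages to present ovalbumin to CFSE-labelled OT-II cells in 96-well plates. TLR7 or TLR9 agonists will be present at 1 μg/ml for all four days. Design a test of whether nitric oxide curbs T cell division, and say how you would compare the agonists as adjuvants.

Solution. Failure to divide is an end result with several possible causes. Take one away, and another may deliver the same reading. In GM-CSF dendritic cell cultures, suppression arrives by nitric oxide and by prostaglandin E2, much as the mouse arrives by either gait. Macrophages can make both, so suspect that a single inhibitor would understate nitric oxide's role.

A gait can be watched, but these routes must be separated with drugs. Cross 40 μM L-NMMA, which inhibits nitric oxide synthase, with 10 μM indomethacin, which inhibits cyclooxygenase. Check these borrowed doses by assaying nitrite and prostaglandin. If the suspicion holds, substantial rescue should require both.

Compare agonists with and without inhibitors, each against its matching antigen-only control. Thin evidence from dendritic cells links better expansion in mice to low uninhibited suppression and mediator output, so verify any rescued winner by immunisation.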